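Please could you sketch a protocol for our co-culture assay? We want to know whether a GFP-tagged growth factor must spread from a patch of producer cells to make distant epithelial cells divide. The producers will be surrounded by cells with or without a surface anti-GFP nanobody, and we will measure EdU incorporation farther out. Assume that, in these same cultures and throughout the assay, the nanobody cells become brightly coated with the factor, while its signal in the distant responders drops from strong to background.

The usual approach is to compare the response with and without the trap, and its weakness is that an unchanged response can simply mean that the ligand was never caught. This occurs in worms, where a Morphotrap that captures a Wnt does not visibly capture YPET-tagged FGF/EGL-17. That weakness is absent from your assay. Your factor coats the trap cells and is lost from the responders under the very conditions you will score, so the ordinary comparison is the right one.

First, seed producer patches of equal size, surround them with either nanobody cells or matched cells lacking it, and plate the responders at equal density. Include your usual wells without producers to define baseline division.

Second, keep medium volume, serum and incubation time the same across conditions, and distribute the conditions evenly over each plate.

Third, give every well the same EdU pulse at the end of the assay. Fix the cells, develop the label and counterstain the nuclei.

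Fourth, image with constant settings. Sort responders into bands by distance from the producer edge, and calculate the EdU-positive fraction in each band using one threshold for all conditions.

Fifth, repeat on independent days and treat each independent culture as a replicate. For the distant bands, subtract baseline division and compare trap with no-trap wells, reporting the difference and its confidence interval.

If producer-driven division falls towards baseline with the trap, conclude that the distant response depends on the factor spreading. If it persists at the control level, conclude that it does not need the normal supply of dispersed factor. Plate the cultures with your current nanobody cells, and use EdU incorporation in the distant bands as the primary outcome.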